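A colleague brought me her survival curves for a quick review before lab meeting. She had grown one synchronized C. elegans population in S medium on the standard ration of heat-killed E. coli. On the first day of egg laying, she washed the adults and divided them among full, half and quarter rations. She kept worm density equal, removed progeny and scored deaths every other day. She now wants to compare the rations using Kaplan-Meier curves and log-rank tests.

Her analysis can go ahead as planned. Diluting heat-killed bacteria causes trouble when larvae have to complete their growth on the diluted food. A ration that supports normal development may have so little to spare that halving it produces dauers. Survival counts would then describe arrested larvae, or a selected minority that managed to mature.

Here, the animals were already laying eggs when their rations first differed. All of them developed in one population on the same food, and adults cannot enter dauer. Larval arrest therefore cannot have selected different animals for the three groups, and a larval feeding pilot would add nothing to this comparison.

I told her to plot the curves from the day of the split, censor lost animals in the usual way, and run the log-rank tests, allowing for multiple comparisons if she tests each pair. She should report median survival and animal numbers for each replicate, and describe any difference as an effect of the ration given during adulthood.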